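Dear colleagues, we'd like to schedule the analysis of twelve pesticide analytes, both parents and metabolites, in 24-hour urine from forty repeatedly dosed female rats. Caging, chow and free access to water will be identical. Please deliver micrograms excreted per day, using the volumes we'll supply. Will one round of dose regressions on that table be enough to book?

Please allow for two. Your table would build in an adjustment for something the experiment already restrains, and such adjustments bring their full measurement error for little return. Here, matched husbandry and all-day sampling probably remove much of the dilution, whereas incomplete collection makes volumes noisy. With amounts alone, you might blame weakened fits on the analytes themselves.

Although the evidence is thin, conversion can worsen the dose correlation for most of a mixed panel in such rats. Even polar metabolites may improve by just a few hundredths in R², or decline.

We suggest fitting concentrations first. The second round would check volume against dose, fit amounts in the same animals and bootstrap the R² difference within dose groups. We would retain concentration for every analyte without a convincing improvement.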